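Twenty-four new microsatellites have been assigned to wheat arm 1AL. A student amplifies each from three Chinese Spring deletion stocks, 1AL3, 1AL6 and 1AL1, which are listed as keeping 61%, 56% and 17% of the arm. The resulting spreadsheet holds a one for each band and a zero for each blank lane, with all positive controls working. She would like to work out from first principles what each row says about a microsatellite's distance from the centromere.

A band arises whenever the target survives somewhere in the plant, either on the shortened arm or in a displaced fragment. The listed percentage accounts only for the first source. Thus a zero places a marker beyond the break, whereas a one places it before the break only if the second source is absent.

With simple terminal losses, a shorter arm contains a subset of a longer one. Writing scores in the order 1AL3, 1AL6, 1AL1, the permitted rows are 111, 110, 100 and 000. Row 010 is impossible under that model.

Yet 1AL6 does retain some markers that 1AL3 lacks, producing 010. Its ones consequently cannot prove proximity. The evidence is thin and translocation remains a hypothesis, so test your stock with several dispersed distal markers and repeat any forbidden rows. Any line responsible for several loses its status as a boundary.

Removing the middle digit leaves 11 for centromere–0.17, 10 for 0.17–0.61 and 00 for 0.61–1.00. Assign these bins, then check that they roughly follow the linkage map.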